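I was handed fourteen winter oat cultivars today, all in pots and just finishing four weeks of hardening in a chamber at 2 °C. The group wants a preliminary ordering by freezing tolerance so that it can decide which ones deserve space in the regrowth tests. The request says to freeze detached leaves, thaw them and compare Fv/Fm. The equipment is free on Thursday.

The standard route is chamber hardening followed by Fv/Fm, and its weakness is that it can rank winter wheat and triticale poorly. Their leaves seem to need prolonged outdoor frost before they reflect whole-plant hardiness, so for those crops I would wait for late-winter field material.

But these are oats. In less hardy cereals, chamber hardening and Fv/Fm can be enough, so I will follow the request.

I will first try spare leaves at a few temperatures to find one that injures them only partly, since a wheat setting could kill everything. On Thursday, I will bag about ten healthy leaves per cultivar with ice, freeze and thaw them slowly in darkness, and keep unfrozen controls alongside. After 30 minutes of dark adaptation at room temperature, I will read Fo and Fm and calculate Fv/Fm = 1 − Fo/Fm. The cultivars that retain the highest means will head the list.

The regrowth tests already planned will show how well that order holds. I see no reason to wait for outdoor frost.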